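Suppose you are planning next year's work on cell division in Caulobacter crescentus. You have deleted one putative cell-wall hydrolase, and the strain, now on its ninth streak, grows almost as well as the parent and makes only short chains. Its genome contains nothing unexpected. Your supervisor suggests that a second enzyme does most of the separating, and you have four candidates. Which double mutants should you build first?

Think about how those short chains reached your microscope. A cell lost the gene and grew into a colony, and its descendants were then regrown plate after plate. All that time, they had the opportunity to adjust. A mutant lacking a separation amidase can shed much of its slow growth and chaining in about five passages, even though sequencing finds no suppressor. So your mild phenotype does not yet show that another enzyme normally does most of the work. You may already have deleted the main one.

The evidence for such recovery is qualitative and comes from a single species. Its mechanism is unsettled, and nobody can give you a safe number of streaks. You have to look for yourself.

Above all, get cells from the beginning. If nobody froze them, make the deletion again. Freeze several independent isolates immediately, including the pinpoint and sticky colonies, and count every passage from construction onward. Record growth, texture, and cell shape that day. Work on plates, since the sickest isolates may fail in liquid.

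Next, streak the isolates and the parent onward, freezing as you go. Five passages is the minimum, but you need nine to match your strain. Revive early and late stocks with as little growth as possible and compare them side by side.

Handle them gently and use the light microscope, because long chains can clump and never appear in electron micrographs. Record the whole length distribution, clumps included. Short chains may be present throughout, so ask whether the longest ones disappear. Score other traits individually, since swimming could stay defective while growth recovers. Sequence both stages to seek secondary mutations, and complement to link the defects to your gene. Neither replaces the comparison.

Now you can plan. If fresh isolates are much worse, report both states with passage numbers, treat the earliest as your best estimate, and reconsider the argument for a second enzyme. If they are equally mild, the double mutants are better justified, although recovery within the first colony remains possible. Inducible depletion would let you probe that.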